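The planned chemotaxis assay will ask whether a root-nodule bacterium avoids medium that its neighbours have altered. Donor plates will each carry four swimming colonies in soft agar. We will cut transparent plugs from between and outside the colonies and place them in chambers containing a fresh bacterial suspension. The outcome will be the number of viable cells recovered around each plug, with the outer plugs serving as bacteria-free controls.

Donor agar will be counted before any plug is assigned a role. Transparency does not establish sterility: agar between or beyond swimming colonies can carry millions of live cells per millilitre. Any such passengers could enter the chamber counts and consume or release chemicals, making both the test and the control misleading.

From matching donor plates, we will collect agar about 16, 8, 4 and 2 mm beyond the outer edge, advancing inward, and then from the gaps. Every sample gets its own tip. We will mix 100 µl with 900 µl of sterile water, vortex and shake it, and plate three 20 µl drops per dilution, beginning with 10⁻² through 10⁻⁶ in total. Density in CFU/ml is the average drop count divided by the product of 0.02 ml and total dilution. Uninoculated agar and agar with a known cell spike will establish background and recovery.

Bacteria-free controls will come from uninoculated plates. Donor plugs from positions exceeding the blank will be analysed as containing cells, and will also be run in chambers without added bacteria.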